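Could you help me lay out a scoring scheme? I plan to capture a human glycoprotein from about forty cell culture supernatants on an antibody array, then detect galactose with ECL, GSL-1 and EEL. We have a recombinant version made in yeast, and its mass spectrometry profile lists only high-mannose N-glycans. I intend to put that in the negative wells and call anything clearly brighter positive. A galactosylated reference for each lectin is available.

Scoring straight against those wells could label galactosylated samples as negative. All three lectins can bind a yeast-made glycoprotein whose detected N-glycans are all high-mannose, which pushes the cutoff up. This is known for denatured human GGT1 from Pichia, and results differ between labs, so treat it as a risk for your protein and test it first.

1. With each lectin, run the yeast protein, the positive reference and buffer alone in triplicate, at two or three inputs covering your working range.
2. Confirm equal capture with an antibody probe.
3. Accept the yeast protein wherever it stays at background while the reference binds.
4. Where it binds, first try your test protein digested with β-galactosidase for ECL, or α-galactosidase for GSL-1 and EEL. Verify the digestion and repeat the check, because this substitute could fail too.

Make the choice lectin by lectin, and revisit it with each new lot. Score the supernatants only once a control has passed, starting with a cutoff of its mean plus three standard deviations.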